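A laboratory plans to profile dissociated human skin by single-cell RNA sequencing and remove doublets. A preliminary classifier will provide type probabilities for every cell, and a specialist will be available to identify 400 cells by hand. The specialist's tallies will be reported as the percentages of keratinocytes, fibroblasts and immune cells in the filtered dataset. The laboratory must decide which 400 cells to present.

Draw the cells at random. When a few hundred labels will train a classifier, the most uncertain cells are the right choice, and selection at the 75th percentile of uncertainty falls behind even a random draw. These labels, however, are counted to estimate proportions, so no training is at stake. Any selection by uncertainty would bias the tally. Give every filtered cell an equal chance of inclusion, label the 400 drawn, and report each type's count divided by 400, with a binomial confidence interval.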